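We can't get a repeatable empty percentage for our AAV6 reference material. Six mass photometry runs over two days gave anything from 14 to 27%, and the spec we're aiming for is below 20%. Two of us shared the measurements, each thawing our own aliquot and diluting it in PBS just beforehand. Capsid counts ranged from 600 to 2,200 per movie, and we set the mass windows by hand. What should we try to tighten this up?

Start by reanalysing all six movies with identical windows, anchored to the empty and full peaks, and one rule for partials. Hand gating is the likeliest cause, since counting error explains only about 1 to 2 percentage points (SD).

If the spread remains, suspect handling, as your variable counts suggest adsorption or uneven mixing. Use low-binding tubes and PBS with 0.001% poloxamer 188 (check its blank), and standardise thawing, mixing and time to recording. Have both operators measure both aliquots in triplicate on one day to separate operator from aliquot effects.

Calibrate each session and collect at least 2,000 capsids per result, pooling movies if needed. Try poly-L-lysine-coated glass if capsids slide or unbind. With AAV8 on bare glass, the accompanying noise can add false empties that blanks miss. A verified full-only control would show whether your AAV6 does the same.

Your true value may sit near 20%, so if tighter replicates still straddle it, confirm by AUC.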